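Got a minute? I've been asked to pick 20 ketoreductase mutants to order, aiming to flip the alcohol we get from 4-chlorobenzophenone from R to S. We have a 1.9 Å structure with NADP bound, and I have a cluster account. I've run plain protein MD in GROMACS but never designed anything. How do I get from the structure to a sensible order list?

I'd use docking to choose positions, design the mutants by eye, and rank them by short MD runs only if those pass controls. The two rings differ by just a para chlorine, so your aim is to crowd the pocket that now holds the chlorophenyl and open the one that holds the phenyl. First check the literature on your enzyme's homologues with diaryl ketones, since known selectivity positions often transfer.

Prepare the biological assembly with reduced NADPH, check catalytic protonation states, and make sure the substrate-binding loop is present and closed. Dock the ketone with Vina, keeping poses with the carbonyl oxygen on the catalytic tyrosine and serine (assuming a short-chain reductase) and its carbon within about 4 Å of nicotinamide C4. You need both pro-R and pro-S poses, so build the missing one by hand if necessary. Check each label by building its product and assigning the configuration.

Choose four to six residues near the two para positions, sparing catalytic and cofactor-binding ones. Where the pro-S chlorine clashes, try alanine, valine or serine. Where the pro-R chlorine sits, try leucine, methionine or phenylalanine. Build about 40 singles and combinations in PyMOL, or use Rosetta if the pocket needs extensive repacking.

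For both poses of each variant, run five independent 5 ns simulations. Count frames with the catalytic hydrogen bonds intact and the hydride within about 3 Å of the carbonyl carbon. With two aryl rings on that carbon, counts may mislead however long you simulate, because they miss ring clashes and changes in conjugation that arise at the transition state. Your enzyme may not be affected, so first run wild type and any known S-selective mutants or homologues. Unless you can reproduce both preferences, rely on inspection and reject nothing on counts. With a computational colleague, you could instead compare pro-R and pro-S transition state energies for a few finalists in a DFT active-site model of roughly 300 atoms, using the same controls and trusting the direction more than the exact ee.

Order roughly eight singles, nine doubles that open one pocket and crowd the other, and three triples, already cloned into your expression vector. Assay lysates alongside wild type with glucose dehydrogenase recycling and 5 to 10% DMSO, measuring conversion and ee. Keep some budget for combining hits, because a full flip often takes two rounds and a nearly racemic single is real progress. If nothing shifts, saturate the two closest positions or screen a commercial ketoreductase panel.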